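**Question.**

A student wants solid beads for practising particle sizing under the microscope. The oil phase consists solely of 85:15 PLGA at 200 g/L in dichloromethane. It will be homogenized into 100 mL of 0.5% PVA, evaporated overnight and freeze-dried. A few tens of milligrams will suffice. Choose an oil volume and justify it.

**Model answer.** The customary choice keeps the solvent below its water solubility, so that droplets harden quickly. Running a formation step at full speed can backfire when a desired structure needs time to develop.

That is the probable trouble in PLGA blended 80/20 with the leachable pore former PVP. Pores stay submicron at 1% oil to water, become micron-scale at 2–2.5%, somewhat above saturation, and are small or absent from 3%.

This penalty requires a pore former whose domains can grow or escape. The student's oil contains none, and the beads are meant to be solid, so there is no pore size to optimise. The customary choice stands. Inject 1 mL into the 100 mL bath, which supplies an ample 200 mg of polymer, then homogenize, evaporate and dry as usual.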